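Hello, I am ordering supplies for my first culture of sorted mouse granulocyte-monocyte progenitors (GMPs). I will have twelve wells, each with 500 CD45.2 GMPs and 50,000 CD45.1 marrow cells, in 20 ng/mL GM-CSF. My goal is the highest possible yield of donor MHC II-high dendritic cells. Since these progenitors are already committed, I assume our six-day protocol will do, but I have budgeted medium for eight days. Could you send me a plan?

Budget for 21 days. Although committed, GMPs appear to pass through several intermediate stages, and their dendritic cells peak after the second week. Your six-day protocol suits monocyte-dendritic cell progenitors, and extra GM-CSF is unlikely to speed things up. Replace half the medium every three to four days, and reserve the sorter for days 16–21. Expect mainly CD32b-positive cells in your donor CD11c+ MHC II-high gate. Only one laboratory's work underlies this schedule, so add spare wells for counting donor dendritic cells on days 7, 14, 17 and 21.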